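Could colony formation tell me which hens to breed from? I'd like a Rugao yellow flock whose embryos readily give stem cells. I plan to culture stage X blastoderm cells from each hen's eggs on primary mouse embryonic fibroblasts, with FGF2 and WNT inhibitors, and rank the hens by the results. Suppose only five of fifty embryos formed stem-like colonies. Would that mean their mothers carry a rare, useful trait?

No. About one in ten is the ordinary yield on those feeders, where most cells differentiate. On STO mouse fibroblasts, most or all embryos of your breed give colonies, so you could be rejecting perfectly suitable hens. It isn't known whether primary fibroblasts are inherently unsuitable or some preparations are poor, but adding a second WNT inhibitor won't fix it.

Before ranking birds, pool spare blastoderms and plate an embryo's worth per well on your feeders and on STO, with equal live feeder densities. Use avian knockout serum replacement medium containing 4 ng/mL FGF2, 2 µM IWR-1 and 2.5 µM XAV-939, and look for colonies two to three days later. A clear STO win points to your feeders. Good growth on both clears them, while failure on both means checking feeder preparation, medium, embryos and handling.

Run the hen survey itself on mitomycin-inactivated STO in that medium, one embryo per well. Score early, because the cultures fade after roughly six passages, and keep all your hens until you have those results.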